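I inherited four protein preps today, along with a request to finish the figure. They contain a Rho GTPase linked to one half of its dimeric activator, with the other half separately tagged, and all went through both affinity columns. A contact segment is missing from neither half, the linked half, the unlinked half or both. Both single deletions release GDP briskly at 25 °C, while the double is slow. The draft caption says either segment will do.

Before I accept that caption, I need to know what was in the cuvette. The linked segment might anchor the whole assembly, even though it makes no dimer contacts. If losing it frees the unlinked half, those normal copies could pair up and work on the GTPase in trans. I could see brisk release from the very mutant that matters most.

My priority is therefore size exclusion with multiangle light scattering on all four, in reaction buffer at 25 °C. A well-behaved wild type won't vouch for the others. I'll use early, stoichiometric fractions from the second column, gel-filtered cold, and repeat the kinetics straight away. I want one species of the predicted mass, with no free dimer and nothing near double size. Peak position won't do, since floppy tails shift it.

If both singles hold together without swapping subunits, I can compare their rates and keep the caption. If only the unlinked deletion holds, I can say the linked segment suffices, while the other rate describes a mixture. Rescue would still be an inference, which I'd probe by adding increasing wild-type dimer to the double deletion.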